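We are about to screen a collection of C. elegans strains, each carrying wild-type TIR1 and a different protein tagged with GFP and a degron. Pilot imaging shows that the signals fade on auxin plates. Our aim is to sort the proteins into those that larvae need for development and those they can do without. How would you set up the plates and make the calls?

Most people pick one auxin and trust normal growth once GFP disappears, but that can miss required proteins. IAA and K-NAA can disagree, even giving arrest versus none. Neither is always stronger, and imaging cannot choose between them. Put every strain, including the TIR1-only parent, on four separate media: 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium. Follow at least 100 synchronized animals per condition for four days. Count reproducible arrest on either auxin as positive if controls are healthy. Accept negatives only when both give verified depletion and normal development.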